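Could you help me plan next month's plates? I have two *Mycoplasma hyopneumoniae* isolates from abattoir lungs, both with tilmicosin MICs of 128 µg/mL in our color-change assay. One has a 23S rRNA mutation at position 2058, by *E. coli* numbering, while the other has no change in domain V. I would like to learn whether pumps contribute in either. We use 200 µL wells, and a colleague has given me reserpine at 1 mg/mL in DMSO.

Most people would repeat the MICs with 20 µg/mL reserpine, as in other mycoplasmas. Unfortunately, that much suppresses your species, delaying acidification and making tilmicosin look more potent. Plan around 5 µg/mL.

1. Dilute your stock 1:100 in medium and use 100 µL per well, giving 5 µg/mL and 0.5% DMSO. Run a matching series with DMSO, plus reserpine-only and DMSO-only controls for both isolates.
2. Check tolerance in parallel, since support for this dose is narrow. Expose about 10⁶ CFU/mL to 0, 5, 10 and 20 µg/mL with equal DMSO and no antibiotic. Reject any dose that turns late, and go lower if 5 does.
3. Confirm matching growth, including in a susceptible strain, by plating on drug-free agar daily for 96 hours.
4. Divide each MIC without reserpine by its partner with reserpine. A reproducible fourfold or greater drop suggests efflux.

Your isolate without the mutation could fall as much as several hundredfold. The mutant may move two- to fourfold, or not at all, and stay highly resistant. An unchanged MIC cannot exclude pumps, because inhibition may be incomplete.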